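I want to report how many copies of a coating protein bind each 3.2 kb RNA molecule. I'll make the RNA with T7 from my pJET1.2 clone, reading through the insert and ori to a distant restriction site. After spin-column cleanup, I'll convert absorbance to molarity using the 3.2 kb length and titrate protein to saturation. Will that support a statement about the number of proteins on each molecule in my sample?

It won't yet. My template crosses the replication origin, and on this backbone about half of the transcripts can end there. I'd be undercounting RNA molecules and assigning one stoichiometry to two lengths.

I'll check DNase-treated RNA on a denaturing gel first. If a short product maps to the origin, I still need 3.2 kb, so I'll first try enough extra insert to end the template before the origin. That DNA could have stops of its own, so its RNA goes on a gel too. I'll titrate once I have one full-length band.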